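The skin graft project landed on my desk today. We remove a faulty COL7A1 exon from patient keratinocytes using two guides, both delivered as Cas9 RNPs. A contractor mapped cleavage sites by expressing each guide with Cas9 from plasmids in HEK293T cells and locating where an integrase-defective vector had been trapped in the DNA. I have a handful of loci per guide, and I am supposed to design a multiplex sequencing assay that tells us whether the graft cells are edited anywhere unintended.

Could I build the assay from the contractor's table alone? Only if it contains the places most at risk in our keratinocytes, and I have no assurance of that. Vector trapping, like the tag capture in GUIDE-seq, records a break only when foreign DNA lands in it, so scarce breaks slip through. Days of plasmid expression should mean more cutting in total, but a minor site in HEK293T might be the leading one in our cells. The whole table could come back clean while we edit somewhere else.

First, then, I need a homology search of the genome for each guide. I'll begin by tolerating three mismatches within the 19 bases next to the PAM.

Second, the assay gets every predicted locus plus every trapped locus, probably dozens per guide. I must resist trimming it according to what happened in the cell line.

Third, I'll run it at high depth on keratinocytes given both RNPs exactly as for grafting. This is the measurement the claim rests on. Unedited cells from the same biopsy will define the noise for each amplicon, and anything marginal has to recur in another patient's cells.

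Fourth, if something is real, I'll try a high-fidelity Cas9 and read those loci again, making sure that exon removal and survival don't suffer. We use no template, so there is no integration rate to protect.

Finally, my write-up will give the source of each candidate, the number examined per nuclease, and the lowest frequency we could detect. It will say that unlisted sites remain possible and that large deletions and rearrangements need a separate assay.

The direct evidence for this worry is slim and concerns GUIDE-seq, so I am extending it by mechanism. Marking which list each confirmed site came from will show whether it mattered for us.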